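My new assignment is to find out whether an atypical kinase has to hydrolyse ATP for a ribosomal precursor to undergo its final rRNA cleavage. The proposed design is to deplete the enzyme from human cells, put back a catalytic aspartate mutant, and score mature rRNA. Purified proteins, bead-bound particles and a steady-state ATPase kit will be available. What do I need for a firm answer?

I need to know whether the mutant can split even one ATP. One per particle could be enough, and the kit can miss a cleavage whose products stay bound.

RIOK1 D324A is my warning. On matured 40S subunits, its active-site density fits ADP and a phospho-aspartate. The leading explanation is that it splits ATP and gets stuck holding the products, though cleavage might also be very slow, and changed subunit contacts could be what holds it there. Those matured particles cannot tell me what it carries before the rRNA is cut.

First, I will look up whether the assay that defined my mutant could detect one turnover. Before any maturation assays, I will run a single-turnover time course, with enzyme in excess over alpha-labelled ATP. I need wild type, mutant and a binding-deficient control, each with and without particles. I will denature samples to count all ADP and measure free phosphate in parallel.

If the mutant makes more ADP than the control, I will treat it as able to split ATP and try this next:

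1. Stall wild-type and mutant pre-40S particles by electroporating 500 nM RPS26 siRNA 48 hours before harvest.
2. Incubate bead-bound particles in 70 µL for 1 hour at 37°C with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP.
3. Include ATP plus 2 µg RPS26, which together improve cleavage over either alone.
4. Perform oligonucleotide-directed RNase H digestion, separate on 12% polyacrylamide with 7 M urea, and calculate mature/(mature + precursor).
5. Measure factor release separately.

Stimulation by AMP-PNP would argue against cleavage needing hydrolysis.

I will call catalysis dispensable if only wild type makes ADP above the control and the mutant rescues at native levels without endogenous enzyme. For any lesser rescue, I will report that the mutant supports cleavage and leave hydrolysis open until I have tested it.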